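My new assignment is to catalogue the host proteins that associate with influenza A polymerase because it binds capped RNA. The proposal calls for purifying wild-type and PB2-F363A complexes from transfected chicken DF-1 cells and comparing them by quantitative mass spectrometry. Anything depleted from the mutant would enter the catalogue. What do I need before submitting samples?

My subtraction only works if the mutation is selective, and equal recovery of the viral subunits won't establish that. There is at least one influenza A polymerase in which F363A assembles perfectly well in 293T cells while shedding most of its RNA polymerase II (Pol II). If that happens in chicken cells, I could label Pol II and its companions cap-dependent without justification.

So I'll do a small purification through tagged PB1 first, with wild-type and mock samples, and blot for PB2 and serine-5-phosphorylated Pol II. A fall in either means finding another mutant.

F404A is tempting because it keeps both partners in 293T cells. However, it also keeps cap-dependent reporter activity in a different strain, so an empty catalogue might merely mean it still binds caps. I need a direct binding assay and a minigenome comparison with wild type for my actual construct.

I'll hold the submission until a mutant has lost both cap activities and passed both blots.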